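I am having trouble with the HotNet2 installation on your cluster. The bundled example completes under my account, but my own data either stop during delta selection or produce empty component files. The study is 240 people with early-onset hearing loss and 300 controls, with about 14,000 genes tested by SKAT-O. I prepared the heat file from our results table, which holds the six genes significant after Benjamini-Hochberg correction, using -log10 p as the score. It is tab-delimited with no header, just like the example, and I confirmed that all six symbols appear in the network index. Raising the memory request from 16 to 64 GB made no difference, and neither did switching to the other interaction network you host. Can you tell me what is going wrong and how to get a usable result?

The likely problem is that six genes are too few. HotNet2 builds subnetworks from the genes you give scores to, so six leave it almost nothing to connect or to select delta from, and it can fail with fewer than 20. The successful example suggests the installation is fine, and more memory will not help.

Go back to the unfiltered SKAT-O output for all 14,000 genes, regenerating it if only the significant rows were saved. Check that the QQ plot is well calibrated, then compute Benjamini-Hochberg q-values across all genes and keep the network genes with q below 0.5. If fewer than 20 pass, as is likely, take the top 20 network genes regardless of significance. Real genes often rank highly without reaching significance, and connectivity helps pick them out. Score them as -log10 of the unadjusted p-value, giving the rest no heat. Make sure no heat threshold trims the list again, and rerun with fresh delta selection, reporting all four deltas.

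Choose the main cutoff beforehand and, since 20 is a working floor rather than a proven optimum, try 25 and 30 to check stability. Padding to 50 or 100 can make most reported genes false. Even short lists can produce chance clusters, so compare your modules with at least 100 case-control label shuffles put through the same pipeline. Report any of your six left outside the modules separately, because HotNet2 misses isolated genes.

If it still stops, check how many genes the log says were loaded, and send cluster support that log and the heat file. If it completes but nothing beats the shuffles, report the six genes and try a gene-set test of established hearing loss genes.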